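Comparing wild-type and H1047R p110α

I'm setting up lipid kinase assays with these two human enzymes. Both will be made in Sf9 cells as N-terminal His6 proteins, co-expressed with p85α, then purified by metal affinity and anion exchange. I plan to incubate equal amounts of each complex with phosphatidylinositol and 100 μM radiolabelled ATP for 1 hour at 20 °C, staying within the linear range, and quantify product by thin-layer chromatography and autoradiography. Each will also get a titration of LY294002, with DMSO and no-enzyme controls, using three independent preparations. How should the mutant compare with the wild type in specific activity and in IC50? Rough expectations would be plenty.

I expect H1047R to increase turnover mainly by improving membrane engagement, while leaving the ATP pocket, where LY294002 binds, largely unchanged.

Could the N-terminal tag activate the wild type and hide the difference? That end of p110α binds p85α, so it is conceivable, but a small His6 tag would have to mimic most of the effect of a kinase-domain mutation that acts differently. Both proteins carry it, so I doubt it would erase the gap.

I also wonder whether anything runs out. An illustrative 50 μL reaction holds 5 nmol of ATP. With 5 nM enzyme turning over roughly ten times a minute, an hour consumes 0.15 nmol, or 3%, and your linear-range condition covers lipid depletion too. That enzyme concentration is also far too low to deplete a micromolar inhibitor. ATP at 100 μM is probably a few times its Km, raising both IC50 values modestly and similarly.

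My rough expectation is that the mutant will have about twice the specific activity, plausibly 1.5 to 4 times depending on lipid presentation. Both IC50 values should be around 1 μM, perhaps 0.5 to 3 μM, and within about twofold of each other. I would run it as planned.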